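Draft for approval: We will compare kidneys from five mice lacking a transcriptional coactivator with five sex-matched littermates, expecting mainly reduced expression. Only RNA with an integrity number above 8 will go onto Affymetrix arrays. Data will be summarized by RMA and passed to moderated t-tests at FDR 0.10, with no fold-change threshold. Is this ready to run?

Comments: Degraded RNA, the customary objection, is covered by the integrity requirement. However, the draft trusts a single normalization with an asymmetric response. Matching samples overall when their changes don't cancel probably warps the scale, so that unchanged quantities shift according to their size.

Here, unaffected kidney genes could be reported as dependent on the coactivator. Such skew can persist after RMA and contribute most of a long list of modest hits. Insert these steps before testing.

1. Inspect M-versus-A plots between groups, and for each array against a reference of probe-set means trimmed 25% from each end. If all are flat, proceed.
2. Otherwise remove controls, leaving N rows. Rank within arrays and discard the (N − 5000)/4 rows with the highest rank variance. Do this four times, re-ranking the survivors.
3. Fit each array's lowess curve to the remaining 5,000, span 0.25, and subtract it from all that array's log2 values.
4. Confirm flatter plots and reduced replicate variance, then run the t-tests.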